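A hasty reader of heart maps would call a low-voltage patch an artefact if it appeared during fibrillation but vanished during slow, regular pacing. Often it returns with fast pacing. The tissue really is abnormal, and the leisurely rhythm simply never exposes it.

A microbiologist could similarly pass a dodecane layer as harmless after floating it over cyanobacteria fed nitrate. Thin cultures fed urea can be held back by that same layer. The reason is unknown, so these cases share only a pattern, in which a second condition determines whether an effect is seen.

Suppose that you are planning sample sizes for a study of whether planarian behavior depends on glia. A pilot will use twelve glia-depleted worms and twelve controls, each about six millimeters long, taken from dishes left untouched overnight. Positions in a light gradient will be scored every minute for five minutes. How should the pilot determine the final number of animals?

The effect size will come from one undemanding condition, and an effect that depends on load shrinks when the load is missing.

| Case | Easy condition | Revealing condition | What is missed |
|---|---|---|---|
| Heart | Slow pacing | Fast pacing | Abnormal tissue |
| Culture | Nitrate | Urea | Solvent inhibition |
| Worm | Overnight rest | Sustained stimulation | Navigation deficit |

The pilot will therefore suggest a tiny effect, prompting an enormous study or none at all.

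Glia-depleted worms can be nearly normal at rest, yet slow or unable to reach darkness after stimulation that controls withstand. Poor waste clearance is a possible but untested reason. Redesign the pilot before calculating anything. Record the baseline, shake both groups at 50 to 100 rpm for 20 minutes under direct LED light, and retest promptly, keeping worms that never arrive. With darker positions scored higher, calculate (knockdown after − knockdown before) − (control after − control before). A negative value indicates an exposed deficit. Base the sample size on this contrast and its variability.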